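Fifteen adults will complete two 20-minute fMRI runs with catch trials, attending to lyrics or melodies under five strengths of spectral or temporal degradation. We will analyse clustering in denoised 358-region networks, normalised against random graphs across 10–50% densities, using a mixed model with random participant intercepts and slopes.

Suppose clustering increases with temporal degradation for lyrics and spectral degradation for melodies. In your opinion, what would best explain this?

I notice first that words depend heavily on fast temporal modulations, while melody depends on fine spectral detail. Clustering therefore rises in each case when the cue the listener needs is removed. Acoustics alone would not explain a pattern that switches with attention.

Next I want to know how much data supports each network. Forty minutes across 20 conditions leaves at most two minutes each, or roughly 60 to 120 volumes. Haemodynamic smoothing reduces that to perhaps 20 to 30 independent observations, giving each of about 64,000 correlations an uncertainty near 0.2. Many edges will be misassigned, and short correlation estimates produce excess triangles that rewired random graphs do not correct for. I therefore wouldn't interpret absolute clustering. To create this pattern, though, the bias would have to grow with degradation only for the attended cue. With equal sampling it should be largely shared, although keeping only correct trials or censoring unevenly would break that protection.

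I also wonder about task responses themselves. A BOLD response lasts roughly 10 to 15 seconds, so overlap between well-mixed trials should mostly blur condition differences. However, evoked changes of a few tenths of a percent are comparable to background fluctuations, and harder trials could make auditory and control regions rise together. That could contribute appreciably to clustering. It would still reflect listening demand, but would limit any claim about altered communication between regions.

My best explanation is thus a cue-specific increase in listening demand, with temporal degradation making lyrics harder and spectral degradation making melodies harder, accompanied by more clustered activity. I'd check that performance falls along the same two gradients, match frame counts, and repeat the analysis after removing evoked responses before calling it network reconfiguration. Calling it successful compensation would additionally require higher clustering to predict better performance at a given degradation strength.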